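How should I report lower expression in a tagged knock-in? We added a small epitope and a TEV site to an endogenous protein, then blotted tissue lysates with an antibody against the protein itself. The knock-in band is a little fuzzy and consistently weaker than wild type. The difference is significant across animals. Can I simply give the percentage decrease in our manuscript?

Weak bands arise either because there is less protein or because the protein is detected less efficiently. Even a small tag can blur a band and lower its signal at normal abundance. That bias would repeat in every animal, so significance cannot distinguish the explanations. For now, write "reduced blot signal, abundance unresolved."

Your TEV site lets you go further:

1. Make unheated lysates free of SDS and cysteine-alkylating inhibitors.
2. Incubate matched portions from both genotypes with and without TEV. Digestion is complete when the protein loses its tag signal and forms one band near wild type.
3. Denature and blot everything together, using an antibody against the retained portion. Include smears and normalize to loading.
4. For each treatment, calculate R = mean knock-in signal / mean wild-type signal, with a confidence interval across animals.

Report the cleaved R. Recovery to roughly one indicates an artifact, whereas a low value probably reflects reduced expression, which some tags do cause. Support for this approach is limited to one protein, so check that TEV spares the wild-type signal and confirm by immunostaining.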